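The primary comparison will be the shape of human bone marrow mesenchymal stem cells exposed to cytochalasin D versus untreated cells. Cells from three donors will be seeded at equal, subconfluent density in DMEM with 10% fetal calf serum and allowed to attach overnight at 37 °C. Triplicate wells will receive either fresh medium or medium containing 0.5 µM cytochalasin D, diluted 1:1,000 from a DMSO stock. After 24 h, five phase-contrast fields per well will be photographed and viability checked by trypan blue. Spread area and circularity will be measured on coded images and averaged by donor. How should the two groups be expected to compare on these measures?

If I imagine getting a misleading answer despite good viability and coded images, I look first at how the outlines were drawn. Cytochalasin D disrupts the actin network that keeps these cells spread, and the retracting body can leave thin, branched strands attached. Circularity depends on the inverse square of perimeter, so tracing every strand could give a visibly rounded cell a low score. Some strands are likely here, and coding wouldn't remove their effect. I would define the cell body outline by one rule for both groups and record processes separately. The fall in area should survive either way of tracing.

I also wonder about the most affected cells detaching and escaping both photography and the viability count. Losses would have to be extensive to erase the difference, which is unlikely at 0.5 µM for 24 hours, and they would tend to understate it.

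Then there is the 0.1% DMSO missing from the controls. Matching it would be tidy, but that concentration has little effect on MSC shape compared with an actin inhibitor, so I don't see it explaining the result.

I expect treated cells from all three donors to have a clearly smaller spread area and rounder bodies with higher circularity, while remaining mostly viable. Untreated cells should stay flat and spindle-shaped or polygonal. If residual branches are included in the perimeter, the circularity increase may shrink or even reverse, so area is the more dependable measure.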